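Dear student,

A label that outlives or leaves its source reports history as well as location. Fuse green fluorescent protein to a fungal gene regulator, and nuclei may keep shining while the regulator is destroyed, because the tougher tag survives. The microscope then counts protein that has gone.

Or mark newly made proteins with puromycin in nerve cell bodies. Within minutes, signal can appear far down the axons, possibly through transport or leakage, and pass for protein made on the spot. Both signals are real, but easily misattributed.

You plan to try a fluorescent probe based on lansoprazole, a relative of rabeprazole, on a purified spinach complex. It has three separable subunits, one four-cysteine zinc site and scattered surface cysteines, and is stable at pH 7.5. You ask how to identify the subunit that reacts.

Your label, too, could survive departure from its source. Like the fluorescent tag, it stays bright regardless, and like axons, partner subunits could receive it. Rabeprazole's disulfide adduct is stripped and relocated by free thiols. I suspect yours will be, leading you to name the wrong subunit.

Add N-ethylmaleimide beforehand and keep it present. With rabeprazole probes, zinc's cysteines mostly withstand this blocker yet still capture label, but you must check that for yours. Pretreat for ten minutes with 0, 1, 10 or 50 mM, try 1 µM probe for 2.5 minutes, and run non-reducing gels. If I'm right, one band should sharpen as the others fade. Use the lowest concentration that achieves this.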